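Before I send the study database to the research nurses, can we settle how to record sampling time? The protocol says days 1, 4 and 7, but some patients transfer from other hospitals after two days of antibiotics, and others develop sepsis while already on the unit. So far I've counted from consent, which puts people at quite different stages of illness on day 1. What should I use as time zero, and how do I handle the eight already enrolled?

I'd use sepsis onset, defined as the first documented time that suspected infection coincided with a SOFA rise of at least two points, wherever that happened. If referral notes are too patchy, use the first antibiotic dose for this episode for everyone.

- Have nurses enter dates and times for onset, first antibiotics, ICU admission, consent and each sample, and let the database calculate intervals.
- Flag transfers, unit-acquired sepsis and estimated onsets.
- Define day 1 as the first 24 hours, and allow a day either side for later visits. Late transfers join at day 4.

Keep all eight patients, reconstruct onset from their notes blind to results, and analyse by actual elapsed time. Check whether you need a protocol amendment before changing sampling days.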